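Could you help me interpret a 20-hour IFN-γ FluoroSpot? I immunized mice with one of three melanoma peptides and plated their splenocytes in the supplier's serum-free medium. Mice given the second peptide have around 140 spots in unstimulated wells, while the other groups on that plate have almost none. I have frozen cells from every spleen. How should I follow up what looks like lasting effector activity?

Retest every mouse's thawed cells side by side in the supplier's medium and in base RPMI without serum, albumin or serum substitute, which supports splenocyte recall for up to 24 hours. Serum-free products can contain proteins, and one immunogen alone may prime cells that react to an ingredient, so your quiet groups cannot clear the medium. Include no peptide, irrelevant peptide and matching peptide in each medium. If background returns only in the supplier's product, and matching-peptide minus no-peptide counts hold up in RPMI, use RPMI throughout. Claim no lasting activity meanwhile.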